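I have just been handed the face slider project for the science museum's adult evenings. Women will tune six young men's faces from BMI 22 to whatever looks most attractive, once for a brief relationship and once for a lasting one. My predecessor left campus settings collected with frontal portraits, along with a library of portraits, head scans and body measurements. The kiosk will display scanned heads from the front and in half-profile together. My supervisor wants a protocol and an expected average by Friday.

My first worry was that museum visitors might differ from students. But if they are broadly similar young women, that should hardly move the answer, and nor should choosing different men for the transform. The big change is on the screen. Two-view 3D heads get set noticeably heavier than frontal portraits, so any slimming in the campus data may vanish at the kiosk.

For Friday, then, I'll look for settings from a matching 3D display, whoever the raters were. Failing that, I'll quote the campus mean plus about 1.4 BMI units. I must label that provisional, since it rests on a few young white male faces from one lab.

Next come the stimuli. BMI lumps fat with muscle, so I need a continuum for each. I'll rank the library on one component, controlling for the other plus age and height, and average about ten faces at either end. Each new shape is the original plus (desired BMI change / prototype BMI gap) × (high prototype − low prototype). Fifteen steps from −4 to +4 will do.

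I want our own offset too, so the portraits stay in. Each visitor will do both formats in randomized blocks, and I'll average her scan-minus-portrait difference with everyone else's. Nobody knows what causes the gap. If we want to pull viewpoint apart from rendering, I'll add front-only scans.

At analysis, each format gets its own test against 22 before I pool anything, or the portraits could drag the overall mean down and have me announcing that women like lean men. I'll compare brief and lasting relationships within format, then check the interaction with format.

What if the scans land right on 22? Distracted visitors stopping anywhere would give me that as well, so I'll look for a peak in the trial histograms and check that people can see the change. Whatever happens, I can't claim that either display captures what they prefer in person.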